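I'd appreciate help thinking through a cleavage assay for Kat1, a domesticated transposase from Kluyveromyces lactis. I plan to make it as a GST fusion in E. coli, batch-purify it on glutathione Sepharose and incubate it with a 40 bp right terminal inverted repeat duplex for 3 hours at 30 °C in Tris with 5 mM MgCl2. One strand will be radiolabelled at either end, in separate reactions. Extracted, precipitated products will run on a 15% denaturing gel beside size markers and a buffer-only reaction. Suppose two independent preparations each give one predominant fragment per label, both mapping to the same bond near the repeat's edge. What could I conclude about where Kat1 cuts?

My first thought is that a single glutathione step can leave bacterial nucleases behind, and neither a buffer-only lane nor a second preparation excludes them. Roughly, a microgram of fusion is 10 pmol, against perhaps 0.1 pmol of labelled DNA. A 30 kDa contaminant at 0.1% by mass would supply about 0.03 pmol, and with magnesium and three hours it could turn over all the substrate. So there could be enough nuclease, and I have to judge by the pattern.

The strand offers 39 bonds. A general endonuclease would cut many of them, while an exonuclease would produce ladders or remove one label. To mimic this result, a contaminant would need to favour one bond over all the others combined, leave both pieces largely intact for three hours, and happen to choose the repeat's edge, where a transposase should act. I find that unlikely.

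I also wonder whether three hours lets the first product turn into something else. Kat1 is related to hAT transposases, which can follow nicking with hairpin formation, and joining the strands would spoil a simple size assignment. But a hairpin would give an anomalous fragment with one label. Two fragments whose lengths add up to the original strand argue for a simple break. End chemistry can shift short fragments by about a nucleotide relative to markers, which affects only the finest mapping.

I would conclude that Kat1 most likely cuts this strand at one preferred bond near the edge of the right repeat, at the position on which the two labels agree. A catalytic-site mutant purified alongside would make the attribution firm. The result doesn't locate a cut on the other strand or establish a double-strand break, for which I would label that strand too.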